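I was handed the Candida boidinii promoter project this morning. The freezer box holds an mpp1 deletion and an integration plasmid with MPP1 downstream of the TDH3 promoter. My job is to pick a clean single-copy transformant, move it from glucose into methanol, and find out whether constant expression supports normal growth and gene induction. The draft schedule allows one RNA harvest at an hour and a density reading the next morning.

That lone TDH3 cassette will be the cell's entire Mpp1 supply. The native promoter surges on methanol, just when TDH3 output can sag and protein made on glucose dwindles. I should expect weak target induction and no growth, however encouraging the first hour looks.

So I need verified two- and three-copy integrants as well, and a native-promoter complement to show what enough looks like. I'll harvest before the shift and every hour through hour four for MPP1, alcohol oxidase, DAS and FLD1. ACT1 will be my reference, with the complement on glucose as the common calibrator.

Overnight is too short, since three copies may give only slow growth. I'll run a pilot over several days and save supernatants for Nash assays to see whether formaldehyde lingers. If it does, that won't prove toxicity causes the slowness.

Growth also won't tell me whether regulation is back. I'll compare RNA after two to three hours in 0, 0.01, 0.1 and 1% methanol, looking for the native peak near 0.1%. I'll recommend the fewest copies matching control growth and clearance, if any do.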